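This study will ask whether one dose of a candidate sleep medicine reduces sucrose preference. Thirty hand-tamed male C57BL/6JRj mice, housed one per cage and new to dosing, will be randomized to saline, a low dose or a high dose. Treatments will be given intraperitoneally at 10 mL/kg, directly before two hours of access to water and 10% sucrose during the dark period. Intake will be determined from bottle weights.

Reference range. Three or four stable uninjected sessions will define normal water intake. All volumes will be corrected for empty-cage drip, with negative values flagged.

Readiness. Despite taming, an unfamiliar injection increases water drinking in such mice, probably as a stress response. The resulting loss of up to roughly twenty preference points could imitate or hide a drug effect. All animals will therefore receive saline immediately before daily sessions, for an expected two weeks and without a gap before treatment. Our working criterion will be water within the reference range for three consecutive injected sessions. Stable sucrose intake will not count as evidence of readiness, and persistently high water will postpone treatment.

Comparisons. The last three saline sessions will supply each animal's baseline. Each dose will be compared with the concurrent saline group, adjusting for baseline, first for water, then for sucrose, and finally for preference, defined as 100 × sucrose / (sucrose + water).

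Interpretation. Increased water in all three groups will prompt more habituation and a repeat test. We will report all three outcomes and will not infer reduced reward from lower preference with unchanged sucrose consumption.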